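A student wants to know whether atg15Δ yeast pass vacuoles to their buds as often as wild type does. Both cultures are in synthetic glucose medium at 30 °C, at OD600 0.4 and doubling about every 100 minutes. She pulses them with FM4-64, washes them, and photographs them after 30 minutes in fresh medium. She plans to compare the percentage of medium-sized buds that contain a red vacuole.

**1. Under what conditions would this schedule misrepresent the vacuoles?**

It would do so in early stationary phase, when the dye takes much longer to arrive. A chase of roughly 3 hours is then appropriate for wild type. Cells lacking Atg15 or Pep4 are delayed further and need individually tested times, since red dots may be dye that is still on its way.

**2. Does that concern apply to her cultures?**

It does not. Their low density and 100 minute doubling time show that they are growing exponentially. The atg15Δ genotype alone is no reason to lengthen the chase, so 30 minutes in fresh medium is suitable for both strains.

**3. How should she complete the comparison?**

She should use the photographs she has, making the routine check that red rims match vacuoles in transmitted light. For each culture, she divides the number of medium-sized buds containing a labelled vacuole by all medium-sized buds scored and multiplies by 100. She then compares strains across independent cultures, using the same bud size limits.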